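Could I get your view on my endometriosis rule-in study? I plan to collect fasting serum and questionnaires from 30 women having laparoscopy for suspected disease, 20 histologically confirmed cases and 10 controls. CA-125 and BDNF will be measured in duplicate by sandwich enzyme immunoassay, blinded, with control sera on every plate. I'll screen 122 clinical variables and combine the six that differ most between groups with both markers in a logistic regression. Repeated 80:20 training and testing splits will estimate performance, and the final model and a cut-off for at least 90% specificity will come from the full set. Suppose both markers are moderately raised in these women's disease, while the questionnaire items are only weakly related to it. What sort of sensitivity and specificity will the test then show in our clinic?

I first wonder what screening 122 variables in 30 women will find. Even if none were related to disease, about six would reach p below 0.05 by chance, and the strongest would show group differences approaching one standard deviation. That rivals or exceeds a moderately raised marker. With only weak true associations, the six winners will mostly be lucky, and an eight-predictor regression with ten controls will weight them heavily, perhaps separating the groups perfectly.

Would the repeated splits expose that? I don't think so, because the variables were chosen using all 30 women, including those in every test set. The chance patterns are present on both sides of each split, so performance will still look good.

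Then I consider the cut-off. Ninety per cent specificity here means allowing one positive among ten controls. Even for a score fixed beforehand, a threshold just above the second-highest control gives an expected specificity of 9/11, or about 82%, in new women, with wide uncertainty. Fitting the score to push those same controls downwards makes that worse. For a rule-in test, this is a large error in the number that matters most.

I would expect the study to report at least 90% specificity with high sensitivity, and the clinic to see considerably less. My rough estimate is 55 to 75% specificity and 60 to 80% sensitivity, with the real signal coming mainly from the markers. Raising the threshold to achieve a true 90% specificity might leave sensitivity at roughly 25 to 45%. I would treat this as a pilot, prespecify the two markers and at most one or two clinical items, use penalised regression, and repeat all selection and threshold setting inside each training split. Before using it to rule in disease, lock the model and test it in new patients, including roughly 140 controls to estimate 90% specificity within five percentage points.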